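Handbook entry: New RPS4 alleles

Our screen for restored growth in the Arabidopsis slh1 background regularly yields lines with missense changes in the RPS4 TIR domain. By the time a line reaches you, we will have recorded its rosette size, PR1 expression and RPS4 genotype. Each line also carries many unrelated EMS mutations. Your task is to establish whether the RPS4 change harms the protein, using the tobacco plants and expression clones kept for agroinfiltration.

1. Clone each change into both full-length RPS4 and residues 1–250 with C-terminal GFP. The short construct signals by itself and can expose defects that the overexpressed receptor pair conceals.
2. Infiltrate the fragment into Nicotiana tabacum without partner or effector, and score at about three days. Put wild-type fragment and GFP on the same leaf, because leaves vary.
3. Test the complete receptor with RRS1-SLH1, and separately with RRS1 plus AvrRps4. Leave wild-type RRS1 out of the first mixture, since it suppresses autoactivity.
4. Immunoblot both formats before collapse, because scarce protein can mimic defective signaling.
5. Record impairment when normally accumulating protein reproducibly gives less death in either format. Fragment failure counts even if both full-length mixtures kill. Only changes active in both formats are candidate passengers.
6. Cross lines with discordant results or candidate passengers to rrs1 and rrs1 rps4 knockouts. Stunted, defense-expressing offspring from the former and healthy offspring from the latter establish causation. This matters because little is known about how often the fragment flags harmless changes.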